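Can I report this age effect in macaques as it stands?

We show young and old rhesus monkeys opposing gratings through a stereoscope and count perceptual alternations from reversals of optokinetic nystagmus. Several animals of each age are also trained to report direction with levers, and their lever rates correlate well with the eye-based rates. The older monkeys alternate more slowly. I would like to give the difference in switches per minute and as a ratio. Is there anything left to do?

Yes, calibrate the counts, because your age effect is probably too small. Eye-based detectors tend to read high in slow switchers and low in fast ones. Correlation cannot reveal this, since squeezing every animal toward the middle leaves it unchanged.

A workable explanation is M = hT + f: the measured rate equals the true rate times the fraction detected, plus a steady rate of false alarms. The young animals have more switches to lose, while everybody gains about the same number of spurious ones.

1. In trained monkeys of both ages, spanning slow to fast, record lever-reported rivalry and a replay in which the motion physically reverses. Count only changes from one exclusive percept to the other, timed halfway through any mixed stretch.
2. Plot eye rate against reference rate and draw the identity line. The fitted slope is your h and the intercept your f. Sloppy lever work can also lower the slope, so compare it with replay, where you know the answer.
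3. Verify both values by pairing events within a window of roughly 1.5 seconds, centered on the usual lag. Discount pairings expected by chance.
4. See whether misses cluster among closely spaced switches before touching the filter. Compression can arise without any special loss of brief percepts.
5. Compare h, f, blinks and lost tracking across ages. Extra false alarms in young animals could exaggerate your effect. If errors differ, apply T = (M − f)/h separately to each group.
6. If errors are shared, the difference is (Myoung − Mold)/h and the ratio is (Myoung − f)/(Mold − f). Bootstrap animals through calibration and comparison together, and confirm that corrected held-out data follow the identity line.

Publish raw and corrected figures. The evidence for this pattern is thin and may not transfer to your monkeys, so rely on your own plot. The coefficients may also change when animals watch without responding.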